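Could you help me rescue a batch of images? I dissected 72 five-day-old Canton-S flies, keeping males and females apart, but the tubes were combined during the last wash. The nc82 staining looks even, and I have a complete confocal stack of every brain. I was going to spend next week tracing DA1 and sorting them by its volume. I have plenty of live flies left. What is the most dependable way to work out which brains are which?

The usual approach is to measure DA1 and assume the rest of the brain is much the same in both sexes, but that discards the strongest evidence. Parts of the protocerebrum are about 40% larger in males, with little variation between individuals. They cut across traditional compartments, which is why it took image registration to find them. Once you know where they are, you can see them in raw slices and should get close to 100% right.

1. Prepare new brains of known sex, keeping separate sets for learning and testing. Incubate for two to three days at 4°C in primary antibody, and as long again in secondary, so that deep neuropil stains evenly.
2. Display male and female learning brains side by side, comparing individual slices at matching depths.
3. Follow the mushroom body peduncle and find the ring of neuropil around it. This is expanded in males.
4. Find the arch crossing the dorsal protocerebrum above the central complex. This is thicker in males.
5. Inspect the lateral junction, where arch and ring meet, and then the pars intercerebralis region at the dorsal midline. Both are larger in males. Let the ring, arch and junction count most.
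6. Use a large DA1 and large medial tips of the gamma lobes as supporting signs of a male. Give little weight to female-enlarged regions, whose differences are smaller and less consistent.
7. Ask a labmate to conceal the labels on the test set, then classify it. The near-perfect accuracy comes from just one laboratory, so this check matters. If you make more than an occasional mistake, revisit the landmarks and look for dorsal damage or poor antibody penetration.
8. Score your 72 stacks in the same order of features, leaving unassigned any whose landmarks are torn or unreadable.

You should not need to trace DA1 at all.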